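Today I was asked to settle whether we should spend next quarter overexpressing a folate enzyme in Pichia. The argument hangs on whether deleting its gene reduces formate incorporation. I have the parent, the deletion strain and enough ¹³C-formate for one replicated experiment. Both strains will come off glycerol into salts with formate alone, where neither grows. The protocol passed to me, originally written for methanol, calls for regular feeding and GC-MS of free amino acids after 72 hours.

Compare the strains at about 24 hours, while both are still using formate. That is the change I must make before anything else.

Our decision needs a clear signal in the parent. If its label has faded by day three, it will resemble the mutant, and I could dismiss a useful enzyme. Fading is a real prospect because free amino acids keep being replaced. Methanol gives up to two NADH and can sustain labelling for days. Formate gives one, so the cells probably starve, stop assimilating and refill their pools with old, unlabelled carbon. Further feeds won't prevent that.

My bench plan is as follows.

1. I set up each strain in replicate with labelled and unlabelled formate, topping up to 30 mM every 6 to 12 hours.
2. Before each addition I measure what remains, subtract it from the previous post-feed concentration, and divide by the interval and cell density. If either strain slows abruptly, I harvest both then.
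3. I withdraw extra portions at 2 and 72 hours to see entry and decline. The one-day recommendation has little data behind it, and I don't know how large our loss will be.
4. I quench in 60% methanol at roughly −27 °C, filter fast and extract in hot 75% ethanol.
5. I correct for natural isotopes, leaving the metabolite's own carbons alone, and scale each fragment's areas to sum to one. Fragments whose controls miss theory by over 5% are discarded.
6. I subtract each labelled M+0 fraction from its control value, believing only differences larger than both control error and replicate scatter.
7. I compare serine and methionine first, including fragments missing the carboxyl carbon, so that refixed CO₂ doesn't mislead me.

If the parent labels clearly and the mutant distinctly less, I'll back trying overexpression. If neither labels, the experiment hasn't judged the gene.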